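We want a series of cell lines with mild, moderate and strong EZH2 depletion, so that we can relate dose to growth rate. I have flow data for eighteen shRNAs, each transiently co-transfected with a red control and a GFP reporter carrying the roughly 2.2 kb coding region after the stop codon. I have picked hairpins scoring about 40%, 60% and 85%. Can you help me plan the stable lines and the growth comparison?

First re-establish those three levels, since your dose curve depends on them. A reporter with 2.2 kb of target can under-report silencing, and hairpins aimed far from the GFP junction tend to suffer most. Your "moderate" hairpin could really be strong, leaving you with two lines at nearly the same dose.

Subclone the region as separate, overlapping sense inserts of around 400–650 bp, each immediately following the GFP stop codon. Reassay all eighteen hairpins on their corresponding inserts, with the red plasmid and with empty-vector and non-targeting controls per insert.

After 48 hours, multiply percent positive by the geometric mean of the positive cells for each colour. Knockdown in percent is 100 × [1 − (G/G₀)/(R/R₀)], with green and red each divided by that insert's empty-vector value. Be wary of hairpins that shift red appreciably.

Now assign the tiers, ideally with two hairpins apiece, and make the lines alongside a non-targeting line. Short inserts may fold differently from the real message, and their use has limited validation, so measure EZH2 mRNA and protein in every line. Plot growth against that measured depletion.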